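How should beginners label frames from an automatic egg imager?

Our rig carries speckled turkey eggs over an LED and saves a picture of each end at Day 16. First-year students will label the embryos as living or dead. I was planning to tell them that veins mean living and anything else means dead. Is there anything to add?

Have them judge the air cell's outline in the blunt-end frame instead. A crisp, smooth outline suggests life, while a fuzzy one suggests death or infertility. Let them mark bad frames unreadable. Speckling can conceal veins and blood rings from an automatic camera too, so your rule risks rejecting healthy embryos. The outline is easier to see, and it blurs as dead contents decompose.

Evidence comes from just one other species, so first check labels blind against Day 16 eggs of known status, and get an experienced candler to confirm rejects.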